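To gauge how often a gene editor writes a stop signal, biologists measure the loss of the gene's protein. But merely directing the editor's DNA-nicking part to the gene can lower that protein, by an unknown route. A control aimed elsewhere misses this, and editing is overestimated.

Biochemists meet something similar when a reaction that attaches the tag ubiquitin stops without its carrier protein. With one truncated enzyme, a carrier incapable of carrying anything restores it. In each case, being present is mistaken for performing a function.

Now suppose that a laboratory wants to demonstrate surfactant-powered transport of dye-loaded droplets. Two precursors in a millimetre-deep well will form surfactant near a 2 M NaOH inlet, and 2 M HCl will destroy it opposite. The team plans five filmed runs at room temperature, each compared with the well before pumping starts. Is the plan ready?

The baseline lacks the whole intervention, so everything that follows will be booked to its intended function. The incoming solutions stand where the editor and carrier stood, and the surfactant's share of transport will be exaggerated.

These feeds can set up a pair of vortices without making surfactant, possibly because they differ in density. Droplets leaving the base inlet therefore don't prove that surface tension is pulling them.

The plan needs the equivalent of a disabled editor: both feeds at the usual rate and depth, with first one precursor missing and then the other. The team should map the currents over about two minutes and separately record whether droplets bunch together. They can expect the feeds to provide the circling ride, while the surfactant assembles the passengers into clusters and can draw those clusters toward the acid.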